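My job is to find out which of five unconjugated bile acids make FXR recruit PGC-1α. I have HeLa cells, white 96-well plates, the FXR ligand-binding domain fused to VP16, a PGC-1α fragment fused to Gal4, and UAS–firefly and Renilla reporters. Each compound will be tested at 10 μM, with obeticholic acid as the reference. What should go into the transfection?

Those two fusions would complete the reporter circuit, but they amount to a cut-down version of the natural complex. Whatever gets cut away may have been providing contacts or holding a protein in its working shape, so a real interaction can vanish. I remember that Bcl-xL, stripped of its membrane anchor, still folds yet can stop inhibiting a calcium channel, possibly because the anchor positions it.

What would I be leaving out? FXR normally pairs with RXR. Gal4 makes RXR unnecessary for reaching DNA, but pairing is also coupled to ligand and coactivator binding, and HeLa cells probably have too little RXR for overexpressed FXR. Without extra, PGC-1α can stay flat even with obeticholic acid. I could end up rejecting all five compounds wrongly.

So I'll cotransfect RXRα, fused to neither Gal4 nor VP16. Each well gets 50 ng firefly reporter, 5 ng of each fusion, 1 ng Renilla and about 5 ng RXRα plasmid. That last amount is only a starting point, so I'll titrate from zero, balancing with empty vector and testing vehicle, obeticholic acid and a weak agonist. I'll dose at 24 hours and read 24 hours later. Replacing VP16–FXR with empty VP16 vector should remove the response. Then I'll use the lowest RXR dose that responds clearly and reproducibly for all five compounds.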